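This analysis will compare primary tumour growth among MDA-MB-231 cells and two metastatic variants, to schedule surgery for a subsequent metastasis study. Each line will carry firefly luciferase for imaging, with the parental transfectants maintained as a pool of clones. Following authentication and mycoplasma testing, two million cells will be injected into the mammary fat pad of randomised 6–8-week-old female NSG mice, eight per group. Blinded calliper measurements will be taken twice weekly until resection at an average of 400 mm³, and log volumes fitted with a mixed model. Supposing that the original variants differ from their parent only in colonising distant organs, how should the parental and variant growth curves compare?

Calliper volume reflects how well cells establish, divide and survive in the fat pad. Colonising a distant organ requires additional abilities, which can change without affecting growth at the primary site. In the mixed model, the slope of log volume estimates growth rate, and the line-by-time interaction tests whether that rate differs among lines.

Luciferase could distort this comparison only if it slowed one line appreciably more than another. Its metabolic cost is small, all three lines carry it, and NSG mice lack the functional T, B and NK cells that might reject cells expressing a foreign protein. Pooling the parental clones also averages out the effects of individual insertion sites. The label is therefore unlikely to separate the groups.

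The parental and variant curves should essentially overlap, with similar doubling times and slope differences consistent with zero, reported with confidence intervals. All three groups should reach 400 mm³ at about the same time, allowing for ordinary variation among mice, so one resection window can be scheduled for the metastasis study.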